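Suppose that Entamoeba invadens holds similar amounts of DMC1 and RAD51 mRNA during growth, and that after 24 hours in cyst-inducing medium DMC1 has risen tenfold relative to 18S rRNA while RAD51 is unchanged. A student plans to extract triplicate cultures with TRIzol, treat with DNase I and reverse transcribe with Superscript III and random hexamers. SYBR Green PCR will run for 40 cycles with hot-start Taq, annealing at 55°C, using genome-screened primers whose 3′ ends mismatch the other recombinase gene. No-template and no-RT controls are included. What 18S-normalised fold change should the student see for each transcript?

My first question is whether the related genes could blur together at 55°C. The primers mismatch the other gene at their 3′ ends, Taq has no proofreading activity to remove those mismatches, and hot start limits priming during setup. Even with 1% cross-amplification, I calculate about 9.9-fold for DMC1 and 1.1-fold for RAD51. Making RAD51 appear doubled would take over 10%, which is unlikely with these primers. Forty cycles may reveal late products, but won't shift an earlier threshold crossing.

Next I consider what TRIzol leaves behind. Chitin-walled cysts can resist lysis, favouring RNA from cells that haven't encysted. At 24 hours, however, walls are generally still developing, and unbroken cells withhold both mRNA and 18S. A large distortion would require much of the DMC1 message to sit in a resistant subpopulation. With thorough homogenisation, I'd expect little effect.

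DNase I can leave some genomic DNA, including the abundant rDNA circles, but the no-RT controls would expose that. Heating it with magnesium can fragment RNA, which the usual EDTA addition prevents. Random hexamers copy both rRNA and mRNA, so they suit this normaliser, provided the cDNA is diluted enough to keep 18S in range. SYBR Green also reports primer dimers, which the blanks and melt curves should reveal.

I expect the student to see about a tenfold rise in DMC1 and about onefold, meaning no change, for RAD51. With near-perfect efficiency, these correspond to ΔΔCt values of roughly −3.3 and zero.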